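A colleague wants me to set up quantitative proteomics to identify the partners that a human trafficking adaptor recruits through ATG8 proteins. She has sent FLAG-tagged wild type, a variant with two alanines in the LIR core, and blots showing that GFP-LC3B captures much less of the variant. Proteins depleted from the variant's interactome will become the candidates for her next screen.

I should add a core-plus-flank deletion and run both mutants against all six ATG8s before booking the mass spectrometer. Her variant could have lost LC3B while still binding the GABARAPs, for example. Partners arriving through those would stay put, and we would wrongly leave them out of the screen.

Taking the aromatic residue as zero, I will try removing −1 through +8, guided by an alignment and a bound-peptide model. If the motif sits in a fold, I will perturb the ATG8s instead.

The pilot is three adaptor constructs crossed with seven baits: GFP alone and its fusions to LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. After dividing adaptor recovery by input and captured bait, I want a strong, repeatable drop wherever wild type binds. Expression, distribution and half-life must hold steady.

If her variant passes, it remains our main comparison. Otherwise I will use the deletion, provided it passes, since evidence that this design transfers between proteins is thin. It might also remove unrelated contacts, so I will confirm hits by paralog depletion.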